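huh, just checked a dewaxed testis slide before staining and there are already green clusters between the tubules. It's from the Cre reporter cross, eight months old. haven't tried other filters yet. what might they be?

They're most likely Leydig cells and macrophages containing lipofuscin, an autofluorescent pigment that builds up with age and survives paraffin processing. Clusters between the tubules at eight months fit that well. Real reporter signal is possible if your Cre is active there, since some strongly expressed fluorescent proteins stay visible after paraffin processing. That varies with reporter, tissue and lab, so check before trusting it.

Flip to the red and far-red filters. Lipofuscin looks granular and shows in the same spots across several channels, often with a yellow-brown tinge in brightfield. GFP should be smoother and essentially green only. If the clusters are little discs inside vessels, they're red blood cells. An age-matched Cre-negative section is the best confirmation, since the same clusters there mean background.

If it's lipofuscin, nothing is wrong with the slide and you can carry on. Photograph it before any heat retrieval for comparison, then after your secondary apply filtered 0.1% Sudan Black B in 70% ethanol for 10 to 20 minutes, rinse well and mount in aqueous medium. TrueBlack is the better choice if you need far-red.

To see where Cre has really acted, stain with an antibody against the reporter and include that Cre-negative control. If the interstitial cells are the ones you care about and they still glow after quenching, use HRP detection with a red chromogen, which is easier than DAB to tell from the pigment.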